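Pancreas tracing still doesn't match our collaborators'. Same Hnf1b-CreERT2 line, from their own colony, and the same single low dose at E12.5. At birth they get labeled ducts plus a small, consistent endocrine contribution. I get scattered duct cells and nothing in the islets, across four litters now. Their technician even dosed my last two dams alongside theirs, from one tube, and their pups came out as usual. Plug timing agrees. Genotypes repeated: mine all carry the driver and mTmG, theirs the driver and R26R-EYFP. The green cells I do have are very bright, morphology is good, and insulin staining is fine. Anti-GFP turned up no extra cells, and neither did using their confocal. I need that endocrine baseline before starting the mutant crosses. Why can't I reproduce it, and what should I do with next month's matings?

The likeliest cause is the reporter. You use mTmG and they use R26R-EYFP, and different floxed cassettes can differ more than tenfold in recombination under a brief tamoxifen pulse, even at the same locus. Your results fit mTmG recombining in fewer progenitors, though the gap needs checking for your driver. Since only a small share of Hnf1b-positive cells at E12.5 become endocrine, sparse labeling could easily miss them, so your unlabeled islets don't exclude a contribution. Brightness reflects expression after recombination and says nothing about how often it happened.

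The shared dosing, antibody staining and confocal checks already argue strongly against delivery or detection problems. For next month, I would do the following:

1. Get R26R-EYFP breeders from your collaborators now. Cross the same driver males, ideally carrying no reporter, to both EYFP and mTmG females, aiming for three litters each, and give the usual dose from one tube. Match their reporter copy number, and leave an extra EYFP litter uninduced to check for leak.

2. If you need to keep mTmG, add two or three litters at about twice the dose. Tamoxifen can disrupt delivery, so consider collecting every group at E18.5, or have foster mothers ready.

3. Measure the percentage of duct cells labeled as well as the percentage of endocrine cells labeled, sampling throughout the pancreas. Stain both groups with anti-GFP, since native EYFP is dim. Use chromogranin A or a hormone cocktail to include non-beta cells, and a nuclear stain to help assign membrane GFP within islets.

You can test the idea this week by counting duct labeling in your existing sections and theirs. Use their ratio of labeled endocrine cells to labeled duct cells to predict roughly how many you should have seen. If that comes to only one or two, your zero is unsurprising. A higher number doesn't clear the reporter, because inefficient recombination can also shift the mix of labeled cell types.

If EYFP restores the endocrine contribution, use it for the mutant crosses, with the same reporter and dose in littermate controls. If your EYFP litters also label poorly, swap in one of their current driver males to test for a difference in transgene activity or background. Hold off on breeding mTmG into the mutant line until you have this comparison.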